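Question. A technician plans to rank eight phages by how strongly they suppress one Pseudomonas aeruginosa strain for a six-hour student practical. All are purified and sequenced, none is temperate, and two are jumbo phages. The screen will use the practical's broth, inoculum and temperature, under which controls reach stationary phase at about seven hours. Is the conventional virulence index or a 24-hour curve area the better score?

Model answer. Lysogeny might be the first worry, but none of these phages is temperate. More relevant is that the conventional index closes early, when the control plateaus, and any early cutoff gives slow performers no credit. That misleads when eventual ability is the quantity sought. In host range screening, it can hide jumbo phages that lyse after the plateau, which is why such screens integrate over 0–24 hours and list speed separately.

This practical, though, is over in six hours. Rapid killing is the property required, and a phage that acts overnight would show the students nothing. A low score would describe its usefulness correctly.

The technician should use the conventional index, integrating infected and control curves from infection to the control's stationary phase, and rank the phages on that.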